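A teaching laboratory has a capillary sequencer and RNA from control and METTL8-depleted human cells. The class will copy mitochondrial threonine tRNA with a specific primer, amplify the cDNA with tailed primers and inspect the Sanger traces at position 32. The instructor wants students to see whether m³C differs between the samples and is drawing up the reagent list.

An m³C alters an amplicon only when reverse transcription both passes and miscopies it. Altered product therefore scales as methylated fraction × bypass probability × mismatch probability. Neither probability follows from general fidelity or m¹A performance, so HIV enzymes are no automatic choice. Both are high for the M-MuLV derivative ProtoScript II. Run it at 42 °C in its supplied buffer with 1 mM dNTPs and 10 mM DTT, then compare non-C shares of the sense-strand peak signal. Evidence across sequences and buffers is sparse, so verify with a matching synthetic m³C RNA.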